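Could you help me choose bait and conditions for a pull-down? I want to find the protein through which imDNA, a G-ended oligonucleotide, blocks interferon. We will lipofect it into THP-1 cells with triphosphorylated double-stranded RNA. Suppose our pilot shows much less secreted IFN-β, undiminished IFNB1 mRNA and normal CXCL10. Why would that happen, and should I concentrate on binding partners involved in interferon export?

Measure translation before choosing partners. Pulse with 1 µg/ml puromycin for 10 minutes at 6 hours, then immunoblot against total protein, alongside untreated, RNA plus T-ended oligonucleotide, and cycloheximide samples. Add MTT at 20 hours.

In this system, imDNA shuts down global translation and lowers viability. Interferon mRNA is caught in the shutdown, whereas CXCL10 mRNA remains on polysomes, making the cells look well. How the shutdown starts and how CXCL10 avoids it are unknown.

If incorporation falls, aim your pull-down at the shutdown. Pursue export only if translation and viability are normal.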